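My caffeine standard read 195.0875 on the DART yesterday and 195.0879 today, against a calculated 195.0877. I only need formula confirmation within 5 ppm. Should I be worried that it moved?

No. Your readings are about 1 ppm low and 1 ppm high, both comfortably inside your 5 ppm limit. A change of 0.0004 between days is ordinary scatter, caused by small differences in room temperature, calibration and peak intensity.

Your acceptance window for caffeine is roughly 195.0867 to 195.0887. Keep running the standard at the start of each session at a similar intensity, since very weak or saturated peaks give less reliable masses, and log the error. If it starts creeping in one direction or passes about 3 ppm, recalibrate to keep some margin. Today, you can go ahead with your samples.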